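Someone scanning an animal for radiolabelled cells would naturally assume that a hot spine contains those cells. According to my reading, much of it can be metal shed by dead ones. A chelating drug, supplied before injection and throughout the scans, sends the loose metal towards excretion.

Antibody assays have a related problem. Cells sit in tiny open cups that capture their secretions, but during loading, antibody drifts into other cups and makes silent cells look active. A soluble blocker intercepts it. In both methods, signal turns up without its supposed source unless something catches the loose label.

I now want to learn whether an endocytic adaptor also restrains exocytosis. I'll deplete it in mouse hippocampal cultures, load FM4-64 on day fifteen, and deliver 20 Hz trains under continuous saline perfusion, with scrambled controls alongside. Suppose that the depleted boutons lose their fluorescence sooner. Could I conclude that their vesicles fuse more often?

My signal also depends on what becomes of a label after its release. Where it can be retained, it overstates how much of the original source remains. Recycled membrane would be my bone or my wrong cup, holding dye that I attribute to unfused vesicles. Both rates could be too low, and unequally so. If depletion delays retrieval, dye gets longer to escape, and I could mistake that for extra fusion.

So I couldn't conclude it yet. Dye has to leave ahead of retrieval, and perfusion alone may not achieve that. Published experience is inconsistent, so I'll test both groups with and without about 1 mM Captisol. The antibody blocker is removed before measurement, but this scavenger, like the chelator, must stay throughout, since every stimulus exposes fresh dye. I'll interpret the difference only if it survives, and if the rapidly dissociating FM2-10, also with Captisol, destains no faster than FM4-64 in each group.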